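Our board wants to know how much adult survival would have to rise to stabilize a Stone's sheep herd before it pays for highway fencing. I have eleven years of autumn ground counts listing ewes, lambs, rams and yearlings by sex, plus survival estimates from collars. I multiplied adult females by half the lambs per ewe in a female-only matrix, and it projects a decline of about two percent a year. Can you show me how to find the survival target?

Revisit recruitment before setting a target. Even with yearling columns available, observers often list a varying share of young males and females as ewes. Applying the diluted ratio only to adults can cost a few percentage points of annual growth, enough to explain your projected decline.

To see whether this is likely in your herd, compare female yearlings with half the preceding year's lambs times their survival, using years with similar coverage. Persistent shortfalls are the warning sign.

Next, divide each year's lambs by ewes plus every yearling to get R, which is unaffected by the mix-up. Have the model survive and age its animals to the next autumn, then add 0.5 × R × (A + 2Y) female lambs, using that autumn's ratio, adult females A and yearling females Y. Yearlings do not breed, but both sexes are in the denominator, and doubling restores them if they are encountered equally.

Finally, recalculate the growth rate. If it remains below 1, raise adult survival wherever it appears until growth reaches 1. That value is your target.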